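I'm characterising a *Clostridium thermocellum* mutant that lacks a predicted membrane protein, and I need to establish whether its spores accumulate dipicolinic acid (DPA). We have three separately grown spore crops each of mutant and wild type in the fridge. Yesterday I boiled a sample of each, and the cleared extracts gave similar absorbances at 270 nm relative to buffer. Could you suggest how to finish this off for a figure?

Go back to all six crops and give each its own unboiled comparison. A buffer blank leaves in any absorbance from proteins or nucleotides, which could disguise a mutant with virtually no DPA. This happens in *C. difficile*, although it may not in your organism.

Prepare two tubes per crop, each with 2 × 10^7 spores in 1 ml. Give one an hour of boiling and the other an hour at 37°C. Centrifuge, then plot both supernatant absorbances and their difference.

Next, verify with terbium. Combine 10 µl of each supernatant with 115 µl Tris-buffered saline, with and without 800 µM terbium chloride. Wait 15 minutes, excite at 270 nm and record emission at 545 nm. Using standards in matching buffer, calculate DPA per spore as (boiled − unboiled concentration) × extract volume / spore count.

Build your conclusion on the fluorescence, provided a DPA spike is recovered. If an unboiled tube absorbs strongly, little terbium signal points to interfering material, while a substantial signal suggests leakage or early germination.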